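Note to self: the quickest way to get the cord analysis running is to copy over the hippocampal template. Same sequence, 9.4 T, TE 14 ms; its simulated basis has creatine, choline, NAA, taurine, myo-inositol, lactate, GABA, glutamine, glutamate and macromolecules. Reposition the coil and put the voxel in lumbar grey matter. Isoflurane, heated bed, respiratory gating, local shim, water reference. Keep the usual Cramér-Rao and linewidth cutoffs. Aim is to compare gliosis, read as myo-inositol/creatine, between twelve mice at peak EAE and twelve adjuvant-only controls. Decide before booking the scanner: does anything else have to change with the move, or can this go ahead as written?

The sequence, field and echo time are unchanged, so the simulated signals remain valid for the metabolites they describe. The cord moves with breathing and sits inside bone, but gating, local shimming and the linewidth cutoff already address that. What I haven't accounted for is whether lumbar grey matter contains the same things as hippocampus.

Reading down the basis list, I find no glycine. That omission is tolerable in hippocampus, where there is little of it, but glycine is a major inhibitory transmitter in spinal grey matter and is considerably more abundant there. Its singlet lies at about 3.55 ppm, right among the strong myo-inositol resonances at roughly 3.52 and 3.61 ppm. With no glycine component available, the fit is likely to assign some of that signal to myo-inositol, the very quantity I want.

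Would 9.4 T and a short echo rescue me? They preserve myo-inositol's multiplet pattern, and its other resonances help constrain the fit, but cord lines will probably be broader than hippocampal ones, and the overlap will remain. The Cramér-Rao cutoff is no protection, because it estimates precision assuming the model is right. An inflated myo-inositol value could pass comfortably.

Nor can I count on the error cancelling between groups. Peak EAE may alter glycine through neuronal injury or changed metabolism, so a glycine difference could mimic or mask gliosis. Creatine might shift too, although the water reference already lets me examine that, bearing oedema in mind.

The repair costs only some desk time. I'll simulate glycine with the same sequence parameters and add it to the basis, then book the scanner with the acquisition as written. On the first cord spectra, before comparing groups, I'll inspect the correlation between the glycine and myo-inositol estimates. If they separate adequately, myo-inositol/creatine stays as the endpoint. If they trade off strongly, I'll report their sum over creatine and describe it as a less specific indicator of gliosis.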